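A bundle of sensory hairs can remain on cultured inner-ear tissue after the drug cisplatin has destroyed the cell beneath it. Anyone counting stained bundles then includes some vanished cells, and modestly overestimates survival.

Puromycin tags new proteins. Applied only to nerve cell bodies, it can still yield signal in distant axons, possibly because tagged protein or puromycin itself travels. Labelling whole neurons can therefore overstate synthesis in axons.

In both cases, the marker has parted from what it represents.

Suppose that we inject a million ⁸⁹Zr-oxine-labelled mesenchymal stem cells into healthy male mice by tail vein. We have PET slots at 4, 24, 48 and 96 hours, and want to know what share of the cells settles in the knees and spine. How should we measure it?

These scans also trust a marker over time, and one that lingers or wanders overstates its source.

| Ear | Neuron | Mouse |
|---|---|---|
| Lost cell | Cell body | Dying stem cell |
| Leftover bundle | Displaced tag | Released zirconium |
| False survival | False local synthesis | False bone homing |

PET cannot inspect individual cells, and killed-cell controls only reveal the error. Remove most of it with deferoxamine, which gets released zirconium excreted while apparently sparing the label in live cells. Inject 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily through the final scan. Keep an unchelated group to estimate the removable background. With ⁶⁸Ga, choose deferiprone instead.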